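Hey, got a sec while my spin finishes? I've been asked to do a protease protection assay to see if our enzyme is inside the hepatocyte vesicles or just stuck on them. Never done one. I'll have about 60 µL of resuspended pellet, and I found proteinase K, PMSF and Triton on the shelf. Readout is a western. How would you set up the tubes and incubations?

Sure! Split it four ways, and resuspend in PBS without protease inhibitors.

1. Put 14 µL in each of four tubes: untreated, proteinase K, proteinase K plus Triton, and Triton alone.
2. Add 2 µL of 10% Triton or PBS, and leave on ice for 15 minutes.
3. Add 4 µL of 100 µg/mL proteinase K (20 µg/mL final) or PBS, and incubate at 37°C for 30 minutes.
4. Chill, add 1 µL of 100 mM PMSF to every tube, and wait ten minutes. Use stock in dry isopropanol or ethanol, and wear gloves because it's toxic.
5. Add preheated sample buffer and immediately heat at 95°C for ten minutes, since surviving proteinase K works very well in SDS.
6. Load equal volumes and blot for your enzyme plus an internal marker such as ALIX, TSG101 or syntenin.

An enzyme that's inside survives protease alone and disappears when Triton is included. If it disappears with protease alone while the marker survives, it's outside, and partial loss suggests both.

If the marker also vanishes without Triton, the vesicles are leaky or overdigested, so retry on ice with less protease. If your enzyme survives protease plus Triton, try 100 µg/mL final. Use the pellet fresh and resuspend gently, as freezing and vortexing can cause leaks.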